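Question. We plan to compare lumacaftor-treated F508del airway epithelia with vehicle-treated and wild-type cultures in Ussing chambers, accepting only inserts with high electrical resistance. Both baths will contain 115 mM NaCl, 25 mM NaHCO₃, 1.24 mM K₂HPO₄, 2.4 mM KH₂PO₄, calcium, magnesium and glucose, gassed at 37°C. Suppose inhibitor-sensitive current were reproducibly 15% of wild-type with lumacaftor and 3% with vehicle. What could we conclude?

Model answer. Leaky monolayers are the usual worry, but the resistance criterion excludes them.

A modest response in a defined solution also raises the possibility that cells lack some ingredient needed for full performance. Stretched mouse muscle, for instance, can fail to increase protein synthesis in simple buffer although it does so in complete medium.

For corrected F508del-CFTR, the known shortfall arises when the bath lacks phosphate, or the apical sodium that phosphate needs in order to act. Phosphate omission lowers lumacaftor-rescued current severalfold and spares wild-type, understating percentage rescue.

These baths, however, supply about 3.6 mM phosphate and abundant sodium on both sides, so that bias does not apply. The ordinary reading stands: lumacaftor partly restores CFTR function, to about five times the vehicle level. Report 15% of wild-type under these conditions, with the 3% vehicle value beside it.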